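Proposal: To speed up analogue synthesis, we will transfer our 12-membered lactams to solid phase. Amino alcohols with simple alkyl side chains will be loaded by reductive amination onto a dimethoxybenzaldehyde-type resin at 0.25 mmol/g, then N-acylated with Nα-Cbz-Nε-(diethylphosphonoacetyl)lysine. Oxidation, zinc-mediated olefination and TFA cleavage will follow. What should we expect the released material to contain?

Review: Damage to side chains during cleavage is the customary objection, but alkyl groups will tolerate TFA. My concern is that the point of attachment is almost on top of a reacting group. An anchor is also a large substituent, and whatever it does for the chain's shape, it can shield the atoms nearest to it.

Loading through the amino alcohol leaves the linker on the nitrogen at the aldehyde's α-carbon. In solution, a 2,4-dimethoxybenzyl group there can suppress ring formation completely, probably by obstructing attack. I suspect that your linker will behave similarly, releasing mostly uncyclized material or its decomposition products and making solid-phase closure seem unworkable.

Anchor through the lysine ε-nitrogen, which is also the right site for dimethoxybenzyl in solution. Reductively aminate the resin with that amine, phosphonoacetylate the resulting secondary amine, and attach the amino alcohol afterwards. This position permits cyclization, although even at low loading you should allow for about one part dimer to two of product. Because the case against your anchor is an extrapolation, try both attachments on small portions of the same resin, and compare the cleaved monomer by LC–MS before committing the library.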